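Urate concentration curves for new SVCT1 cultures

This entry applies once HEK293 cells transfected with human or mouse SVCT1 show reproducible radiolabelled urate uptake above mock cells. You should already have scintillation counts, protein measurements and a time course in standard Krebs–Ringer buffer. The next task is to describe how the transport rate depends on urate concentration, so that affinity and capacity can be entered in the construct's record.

1. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10, the latter with 20 mM CAPS. Neutral buffer alone struggles to dissolve the millimolar urate required.
2. Plan for undiminished uptake at pH 10. SVCT1 tolerates it for five minutes, for unknown reasons, and deductions for dianion and cell stress can underestimate activity more than twofold.
3. Test 10 µM labelled urate in both buffers within the linear period, because the evidence is too sparse to exclude modest changes.
4. Calculate clearance as cellular counts per milligram per minute over medium counts per microlitre. Subtract each buffer's mock value, since background may differ, and estimate the ratio with a confidence interval.
5. With a ratio near one and intact cells, measure up to 1.5 mM at pH 10. Otherwise, report neutral clearance at soluble concentrations.
6. Convert clearance to rate by multiplying by concentration, then fit v = Vmax × S/(Km + S). Flag any Km near the top concentration as poorly constrained.
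7. Record the assay pH, because both constants could shift together. Keep physiological experiments at pH 7.4.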